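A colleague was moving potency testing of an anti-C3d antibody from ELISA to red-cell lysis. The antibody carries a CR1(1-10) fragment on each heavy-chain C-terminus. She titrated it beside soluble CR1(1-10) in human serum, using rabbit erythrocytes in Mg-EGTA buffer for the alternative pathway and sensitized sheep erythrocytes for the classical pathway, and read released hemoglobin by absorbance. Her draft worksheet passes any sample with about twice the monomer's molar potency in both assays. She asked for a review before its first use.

The worksheet needs a different target for each pathway. Twofold is reasonable for sheep-cell lysis, but an intact fusion should be roughly 6 to 12 times as potent as the monomer against rabbit-cell lysis. As drafted, it could fail good material and pass molecules that have lost a CR1 arm.

The probable reason is that alternative-pathway convertases form on clustered C3b, where one bound CR1 unit holds its partner near a second site. Classical convertases are built on C4b and seem to gain little. This explanation is inferred, but it concerns the convertases, so changing the readout should not remove the effect.

She should revise the procedure as follows.

1. Run both proteins on one plate, in moles of intact protein, with identical handling of serum dilution. Dilute far enough to reach both plateaus.
2. Calculate R = IC50(monomer) / IC50(fusion) for each pathway. R/2 gives the gain per CR1 unit.
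3. Start with limits of about 4-15 for rabbit cells and 1-3 for sheep cells. These are judgments suited to her heavy-chain C-terminal format, which tends to outperform N-terminal attachment.
4. Replace them with the mean of log R plus or minus three standard deviations from independent lysis runs of verified lots. The 6- to 12-fold range does not describe lot variation.
5. Interpret the ratios as a pair. A rabbit-cell R of 1-3 calls for a clipping check even when the sheep-cell result passes. Two low ratios suggest overestimated concentration or inactivation. High ratios call for checks on reference degradation, concentration and aggregation.
6. Confirm the pattern against the existing ELISA, and verify that the parent antibody does not inhibit. A single-CR1 fusion and an untargeted bivalent Fc fusion will help separate valency from targeting. C3d binding needs its own assay.

A change of linker, regulator or serum species would require fresh ratios.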